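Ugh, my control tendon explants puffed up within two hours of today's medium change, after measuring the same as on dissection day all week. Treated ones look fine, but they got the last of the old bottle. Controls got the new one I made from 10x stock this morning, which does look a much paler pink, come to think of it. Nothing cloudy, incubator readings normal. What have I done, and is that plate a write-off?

Your new medium is probably too dilute. Paler pink suggests too little 10x stock, and tendon swells quickly in low salt. Missing bicarbonate or wrong pH is less likely.

Move the controls into trusted 1x medium now, borrowed if necessary. Then check the suspect bottle's osmolality (expect roughly 280 to 350 mOsm/kg, depending on formulation), or compare its conductivity with good medium. If that's normal, check pH. Remake it with 100 mL of fully dissolved stock per litre, plus bicarbonate and supplements, before feeding anything else.

The explants may shrink back overnight, but I'd write them off as controls, because osmotic shock can alter viability, gene expression and mechanics. Keep your earlier measurements, use this plate as a pilot, and repeat with both groups fed from one bottle.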